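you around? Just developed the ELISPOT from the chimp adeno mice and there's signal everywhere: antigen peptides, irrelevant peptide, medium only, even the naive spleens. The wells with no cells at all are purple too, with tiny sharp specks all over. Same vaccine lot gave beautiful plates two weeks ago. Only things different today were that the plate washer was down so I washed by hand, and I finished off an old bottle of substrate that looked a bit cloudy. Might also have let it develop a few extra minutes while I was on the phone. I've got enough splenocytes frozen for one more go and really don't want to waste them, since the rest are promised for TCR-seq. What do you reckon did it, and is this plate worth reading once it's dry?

My money's on the cloudy substrate. Purple wells with tiny sharp specks and no cells are typical of precipitated BCIP/NBT. The extra minutes would have darkened things, and hand washing may have left some conjugate behind. Photograph the plate once it's dry, but don't use the counts.

Before thawing anything, run a few coated, blocked wells without cells through the detection steps. Compare fresh substrate with any dregs of the old, with and without conjugate, washing as you will on the day. If fresh substrate is clean with conjugate, you're ready. If it isn't, wash more thoroughly and spin or replace the detection antibody and conjugate, since aggregates also make specks. If that fails, replace the medium and buffers.

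For the repeat, put fresh substrate through a 0.45 micron filter. Wash five or six times with 200 µl per well, finishing in plain PBS, and rinse the membrane's underside if the underdrain comes off. Watch it develop and stop with plenty of water once the positive control spots are crisp, usually at 5 to 15 minutes.

Rest the thawed cells for an hour or two, remove clumps, and plate about 250,000 live cells per well with medium and ConA controls. If you can get a spare naive spleen, rehearse with that first. Frozen cells may give fewer spots than fresh, so compare groups within the new plate.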